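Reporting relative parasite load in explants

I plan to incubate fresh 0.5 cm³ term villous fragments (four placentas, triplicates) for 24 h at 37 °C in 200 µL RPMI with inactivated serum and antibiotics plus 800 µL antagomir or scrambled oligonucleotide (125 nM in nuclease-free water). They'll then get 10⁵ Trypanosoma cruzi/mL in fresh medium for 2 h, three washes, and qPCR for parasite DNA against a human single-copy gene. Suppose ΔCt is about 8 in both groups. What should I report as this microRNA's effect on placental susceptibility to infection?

Your incubation is 80% water, which takes the medium from roughly 290 to 60 mOsm/kg. Over 24 hours, that will swell and severely damage the trophoblast, the very barrier you want to test. Both groups would reach the parasite challenge as injured or dying tissue. Human DNA and DNA from adhering parasites will still amplify, so matching ΔCt values give a relative load near 1 without telling you about normal infection.

Repeat with concentrated oligonucleotide, such as 5 µL of 20 µM stock per mL of complete medium for 100 nM, and confirm viability and microRNA inhibition. Report no conclusion about susceptibility from the present design, including “no effect”.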